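A plant cell biologist would reasonably suppose that a protein with intact targeting information ends up at home. Apparently it needn't. In isolated leaf cells left in darkness, one meant for the chloroplast's internal membranes stays in the fluid around them, probably lacking the proton gradient that light provides.

My other reading concerns locust neurons, which take up common calcium dyes and then eject or compartmentalize them, so responses look falsely small. The mechanism is unrelated, but again getting something into a cell doesn't settle where it ends up.

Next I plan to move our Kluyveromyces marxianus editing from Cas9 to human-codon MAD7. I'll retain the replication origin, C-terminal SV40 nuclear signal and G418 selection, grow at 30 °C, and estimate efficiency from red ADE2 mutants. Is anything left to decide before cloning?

I too am taking location on trust. MAD7 in the cytoplasm would be my stalled chloroplast protein or my hidden dye, and I would misread a shortage of red colonies as weak cutting. My adjustable part is the signal, rather than the lighting or the dye.

In Komagataella phaffii, that choice can decide success: MAD7 goes from a few percent disruption with SV40 to over half with the native Set7 signal, perhaps through improved import, or perhaps by avoiding a toxic excess in the nucleus. Host codon optimization there can remove editing and reduce transformants.

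For my yeast this remains a hunch, so I'll test six constructs, with three coding sequences each carrying either signal at the C-terminus. I'll use one guide, count transformants, and score sixty random colonies from each.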